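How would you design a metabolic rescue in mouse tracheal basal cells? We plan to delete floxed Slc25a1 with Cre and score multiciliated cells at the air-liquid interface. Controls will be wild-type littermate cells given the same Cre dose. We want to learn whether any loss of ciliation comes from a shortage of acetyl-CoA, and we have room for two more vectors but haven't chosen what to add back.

Cre toxicity is the usual worry, but your matched controls account for it. The harder choice is how to replace a metabolite that has more than one source. Filling the cell from an alternative source may leave a particular job undone, probably because each route feeds its own pool.

The tempting alternative here is acetate, converted by ACSS2. Should that fail, you might wrongly dismiss acetyl-CoA.

Don't assume it can replace citrate cleavage by ACLY. In human airway basal cells short of citrate export, ACSS2 with acetate worsens ciliation, although the enzyme increases total acetyl-CoA. Citrate with an uptake transporter rescues partly. For mouse cells this is only a suspicion, since acetate does restore histone acetylation in some other cell types.

Check Slc13a5 expression first. If it is scarce, use one vector to supply it, culture with and without citrate, and confirm that intracellular citrate increases. Use the other for ACSS2 as a separate question, varying enzyme and acetate independently in deleted and control cells. Let ciliated area and Foxj1 mRNA decide which source works.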